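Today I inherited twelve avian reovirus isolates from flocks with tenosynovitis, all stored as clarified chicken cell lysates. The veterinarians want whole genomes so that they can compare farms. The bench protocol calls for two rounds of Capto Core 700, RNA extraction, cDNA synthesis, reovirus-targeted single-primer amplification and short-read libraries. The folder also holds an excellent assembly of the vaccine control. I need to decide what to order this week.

Normally I would trust the resin and amplification to enrich the virus, but they let so much host RNA through that field isolates typically yield just 1–5% viral reads. Our culture-adapted control can conceal that. I will therefore order DNA probes for chicken 18S, 28S and mitochondrial RNAs. After extraction and before reverse transcription, I will hybridize them, digest with RNase H and then DNase I, and clean up on beads. That should usually put me above 50%. Yields vary, so I will map a pilot of the actual isolates before pooling.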